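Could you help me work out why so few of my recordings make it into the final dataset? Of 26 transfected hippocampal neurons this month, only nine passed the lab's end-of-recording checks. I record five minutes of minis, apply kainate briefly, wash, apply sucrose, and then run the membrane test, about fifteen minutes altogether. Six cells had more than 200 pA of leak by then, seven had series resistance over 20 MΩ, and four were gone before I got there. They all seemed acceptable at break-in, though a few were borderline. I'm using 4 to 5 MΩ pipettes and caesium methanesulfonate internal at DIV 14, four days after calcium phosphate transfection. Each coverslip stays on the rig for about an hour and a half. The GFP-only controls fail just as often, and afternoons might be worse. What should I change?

I'd first change coverslips every 30 to 45 minutes, move to 3 to 4 MΩ pipettes and run the membrane test before sucrose too. You probably have two problems: high series resistance, from tips resealing or from the sucrose itself, and tired or disturbed cells, which explains the leak and losses. Later cells have also sat through earlier kainate and sucrose applications, so ideally use one cell per coverslip.

Abandon borderline cells immediately, aiming for under 15 MΩ at break-in. If access creeps up, gentle suction often reopens it. For the afternoons, keep filtered internal on ice, thaw a fresh aliquot at lunch, and check that it is about 10 to 20 mOsm below the bath, which can concentrate through evaporation.

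Add a test pulse between every stage. Gradual drift points to resealing, a jump in leak with sucrose calls for gentler flow or a more distant outlet, and holding current that stays high after kainate calls for a shorter application and longer wash. If resistance rises only after sucrose, the minis and kainate response should be usable, though the sucrose response needs caution. Agree with your lab in advance to judge each stage by its own checks. Sorting your existing 26 by starting resistance, time on the rig and time of day may already show a pattern.

The GFP controls argue against your construct, but they were transfected too. If yield stays poor, patch an untransfected sister coverslip. If those cells hold better, shorten the precipitate exposure, wash it off thoroughly and pick moderately fluorescent neurons.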